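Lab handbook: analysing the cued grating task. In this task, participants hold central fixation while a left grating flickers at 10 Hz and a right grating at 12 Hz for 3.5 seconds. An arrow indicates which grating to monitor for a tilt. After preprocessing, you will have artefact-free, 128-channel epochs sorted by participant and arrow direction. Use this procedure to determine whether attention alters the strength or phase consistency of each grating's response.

1. Remove the opening 0.5 seconds to exclude onset activity. Detrend and Fourier transform the remainder, which contains whole cycles of both tags.

2. From each condition's single-trial coefficients F, obtain evoked power, |mean(F)|², and coherence, |mean(F/|F|)|, to capture strength and phase consistency.

3. Retain every electrode. This matters most, because attention can act ipsilaterally although the response peaks contralaterally. Choosing the strongest channels, even from pooled conditions, may discard the effect. How often this happens is uncertain, so search both sides.

4. Form each participant's attended-minus-unattended maps, separately by grating and measure, since their locations may differ.

5. Run a cluster-based permutation test to control false positives across the scalp. Sum adjacent, same-sign t-values passing p < .05, allowing neighbours across the midline. Randomly sign-flip participants' whole maps at least 1,000 times, recording each largest absolute sum. Require cluster p < .0125 against this distribution, because there are four tests.

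6. View condition and difference maps together to spot displacement. Confirm that effects peak narrowly at the tag, because spontaneous alpha is also stronger ipsilateral to the attended side.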